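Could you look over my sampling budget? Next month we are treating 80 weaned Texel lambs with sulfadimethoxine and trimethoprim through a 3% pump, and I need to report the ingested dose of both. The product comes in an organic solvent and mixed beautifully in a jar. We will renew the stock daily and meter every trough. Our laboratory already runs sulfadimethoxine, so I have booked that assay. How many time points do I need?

Plan on five per renewal, but spend first on adding a trimethoprim assay. Despite the solvent and a good jar test, trough trimethoprim can be only about 5% of target when sulfadimethoxine is fine. Extra sulfadimethoxine samples would never reveal that. The figure rests on limited evidence, so measure your own loss.

1. Make stock at each target divided by 0.03, and test it for a full day in your water at shed temperature.
2. Assay both drugs in stock and several troughs before renewal and about 1, 4, 8 and 12 hours afterwards.
3. Express results as fractions of target. Both may start low while the pipes fill. If one stays low, compare tank and troughs, then retest with weaker stock and a higher pump setting.
4. Total mg/L times L/kg drunk over each day's intervals, separately for each drug.
5. Check daily for sediment, flush at the end and sample for at least three more days.

If you cannot fund the second assay, write "not determined" for trimethoprim, with a footnote giving the nominal dose and saying that intake may have been far lower.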